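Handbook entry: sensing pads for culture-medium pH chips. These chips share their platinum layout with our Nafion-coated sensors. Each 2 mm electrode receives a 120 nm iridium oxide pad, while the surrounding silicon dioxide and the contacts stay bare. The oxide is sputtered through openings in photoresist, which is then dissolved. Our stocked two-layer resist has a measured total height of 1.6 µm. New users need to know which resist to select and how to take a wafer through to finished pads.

Very thick resist, around 15–20 µm, is the starting choice when lifting off spin-cast Nafion. That coating is applied as a liquid hundreds of times deeper than its dry film, and tall walls appear to help it separate as the solvent leaves. The iridium oxide here is sputtered, so it grows as a solid with no wet stage. The stocked resist is about thirteen times the deposit, which is ample. Use the ordinary procedure.

1. Clean the wafer and give it a dehydration bake. Grease and moisture weaken adhesion of both the resist and the pad.
2. Apply and bake the standard two-layer resist at 1.6 µm. Extra height would lengthen processing without addressing any problem in this deposition.
3. Align, expose and develop, then confirm the undercut under a microscope. Sputtered material arrives from many angles, so the overhang is the main protection against a continuous coating on the sidewall.
4. Run a short oxygen plasma descum. Residue on the platinum can spoil electrical contact and let pads peel.
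5. Sputter 120 nm using the tool's qualified recipe, keeping the wafer cool. Overheated resist can sag or become difficult to dissolve.
6. Immerse the wafer in the remover specified for both resist layers, and agitate gently once the unwanted film loosens. The solvent needs time to travel underneath from the edges. After any recipe change, establish the soak time on a spare piece.
7. Transfer the wafer to fresh remover, rinse as the supplier directs and dry with nitrogen. Keeping it wet between baths stops loose fragments from bonding to the surface.
8. Inspect every pad, measure a step height and test isolation between adjacent electrodes. These checks catch missing material, an incorrect deposition rate and shorts before calibration. If edges carry fences, improve the undercut first, because sidewall deposition is their usual cause.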